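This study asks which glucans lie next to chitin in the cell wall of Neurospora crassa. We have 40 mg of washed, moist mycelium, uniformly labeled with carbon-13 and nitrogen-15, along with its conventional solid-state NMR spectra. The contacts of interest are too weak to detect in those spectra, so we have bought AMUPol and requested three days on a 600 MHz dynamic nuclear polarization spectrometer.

The usual first attempt would be to stir the mycelium into radical solution and let it soak. That can give no enhancement however long it continues, probably because the radical cannot approach the tightly packed, partly hydrophobic wall polymers. We will therefore grind the mycelium in the solution.

About 5 mg will receive 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume) and be ground with a mortar and pestle for 10–15 minutes. About 3 mg, still well hydrated, will go into a 3.2 mm sapphire rotor for measurement near 100 K.

Our first analysis will be the microwave on/off intensity ratio at the anomeric peaks, 99–105 ppm, in matched carbon cross-polarization spectra. Glycerol enhancement will not count as success. We will aim for roughly 30, with a buildup time of 3–5 seconds, treating these targets as provisional because they rest on one species.

Poor wall enhancement will prompt regrinding, unless the solvent also fails, in which case we will check the radical and microwaves. Correlation experiments will be scheduled only after this test.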